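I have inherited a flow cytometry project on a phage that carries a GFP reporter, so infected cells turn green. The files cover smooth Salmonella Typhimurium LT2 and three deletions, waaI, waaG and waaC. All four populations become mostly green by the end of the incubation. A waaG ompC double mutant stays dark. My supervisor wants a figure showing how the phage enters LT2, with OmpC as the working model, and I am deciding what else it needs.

Cutting the core's main chain also removes the O-antigen attached beyond the cut, so each of these mutants has a more exposed surface than LT2. Green cells tell me that phage DNA got in, but they cannot tell me by which route. The dark double mutant implicates OmpC in rough cells only. LT2 might keep OmpC covered and be infected strictly through a core sugar, and my files would look the same.

I therefore need a core change that leaves the cells smooth.

1. I will delete waaB, removing the branch galactose, Gal II, and build a complemented strain. This pair matters most.
2. I will run their LPS beside LT2 on a silver-stained gel. If the mutant's ladder is weak, OmpC may be reachable and a green signal would be ambiguous.
3. I will make ΔwaaL, which is rough with a whole core, and delete ompC in smooth LT2.
4. I will compare green fractions before a second infection cycle begins, judging smooth mutants against LT2 and truncations against ΔwaaL. Plaque titres divided by the same references will give plating efficiencies.
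5. I will measure adsorption even on bright strains, because a long incubation can conceal slow attachment. I will start with 0.01 phage per cell for 20 minutes, tune that on an LT2 time course, and compute 1 − (supernatant titre / cell-free control titre).
6. I will preincubate phage with purified LPS. If it binds Gal II, LPS from LT2 and the complemented strain should block adsorption, while ΔwaaB LPS should not.

If ΔwaaB is dark, complementation rescues it, and smooth ΔompC is green, my figure will show Gal II as the wild-type requirement. If ΔwaaB is green, main-chain sugars remain an open question. The evidence for this kind of route switching is narrow, so I will let these strains decide before drawing either model.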